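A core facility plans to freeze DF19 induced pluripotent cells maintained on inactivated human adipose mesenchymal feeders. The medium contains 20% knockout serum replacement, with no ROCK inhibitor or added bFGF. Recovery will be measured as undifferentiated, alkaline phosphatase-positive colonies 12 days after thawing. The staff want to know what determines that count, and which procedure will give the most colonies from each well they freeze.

Begin by following one well to the final plate.

1. Harvesting divides the culture into N pieces, which are either clumps or single cells.
2. A fraction h of those pieces reaches the vial intact.
3. A fraction s of these survives freezing and thawing.
4. You plate a fraction f of the vial.
5. Each surviving, plated piece founds an undifferentiated colony with probability p.

As long as colonies remain separate, the expected count is approximately

C = N × h × s × f × p.

With one well in each vial, C/f is the yield per harvested well. That is the quantity to maximize.

The customary argument for clumps is that isolated cells survive poorly. It concerns only s and p, whereas the harvest method also sets N and can affect h. The choice must therefore rest on the whole product. For DF19 in this system, as for H1 and H9, that product is larger for Accutase single cells than for scraped collagenase clumps.

A product does not reveal which factor is responsible. Single cells might benefit from a larger N and more uniform cryoprotectant uptake, or scraping might lower h. Neither account has been tested, and both lead to the same choice.

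Next, hold the frozen suspension and plated fraction constant and vary the recovery medium. The count from single cells declines as bFGF rises from zero to 4 ng/ml, so the usual supplement should be left out.

Finally, C contains no information about genetic quality. DF19 can acquire trisomy 12 during prolonged culture on these feeders, with or without bFGF, so test karyotype and pluripotency markers before banking and after recovery. It also recovers less well than the two embryonic lines, so allow spare vials.

The procedure follows. Dissociate the cultures with Accutase by the manufacturer's protocol, freeze each well's single cells in one vial, thaw onto adipose mesenchymal feeders, and feed for 12 days without added bFGF.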